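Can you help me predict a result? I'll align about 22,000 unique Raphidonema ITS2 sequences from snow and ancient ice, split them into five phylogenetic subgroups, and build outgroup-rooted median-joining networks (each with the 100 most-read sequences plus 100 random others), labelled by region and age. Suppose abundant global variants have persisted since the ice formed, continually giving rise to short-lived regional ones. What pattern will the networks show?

A variant that stays abundant for millennia has many opportunities to produce mutants, so it will have many immediate neighbours in a network. If those descendants die out quickly, they have little time to spread or accumulate further changes. They should sit one or a few steps from their parent, each confined to a region and a period.

You are drawing only 100 rarer sequences from an average of about 4,400 per subgroup, so could the draw decide what looks ancestral? It could if the ancestors were themselves rare and might be left out. Under your hypothesis they are abundant, so the 100 most-read sequences will include them every time. The random set mostly supplies tips, and another draw would attach different tips to the same hubs. A few minor links and inferred median nodes may change, but the abundant backbone and the outgroup are fixed, so the overall reading should hold.

Expect each subgroup to show one or a few star-like clusters. The hubs will be high-read variants found across regions and in both ancient ice and modern snow, with the outgroup joining at or near this backbone. Around them will be many short branches ending in rarer, regional variants. Ancient regional variants will form their own dead-end tips on the same hubs, seldom reappearing in modern snow. The networks will thus show persistent, cosmopolitan centres surrounded by local descendants that turn over through time.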